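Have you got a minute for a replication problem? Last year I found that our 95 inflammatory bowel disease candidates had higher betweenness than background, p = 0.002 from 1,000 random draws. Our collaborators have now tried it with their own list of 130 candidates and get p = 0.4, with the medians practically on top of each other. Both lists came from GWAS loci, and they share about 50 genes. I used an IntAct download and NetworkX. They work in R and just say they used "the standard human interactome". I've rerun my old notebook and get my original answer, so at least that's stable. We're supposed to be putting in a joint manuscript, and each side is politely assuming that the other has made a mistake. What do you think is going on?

My bet is that you're both computing correctly on different networks. There is no standard human interactome, and betweenness is very sensitive to which edges are included. Next I'd suspect different backgrounds, since well-studied immune genes easily beat uniform random draws but often not degree-matched ones. The lists could also really differ, with a few famous hubs driving yours.

Swap gene lists, edge files and scripts, then run both lists on both networks with one script. If the result follows the network or the list, you've found the source. If their list on their network changes with your script, compare backgrounds, ID mapping and edge weights (R's igraph automatically treats a weight attribute as distance).

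For the manuscript, agree on one versioned network and a degree-matched null beforehand, and report the other network too. If the effect appears only in IntAct, I wouldn't headline it. If it holds up, also compare with non-disease sets carrying the same mix of broad GO process terms before attributing it to the disease, since immune signalling genes may be central anyway.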